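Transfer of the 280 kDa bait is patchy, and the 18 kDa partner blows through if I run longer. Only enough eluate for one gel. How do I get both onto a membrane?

Run one gradient gel, cut it horizontally and transfer the two pieces separately. Use a 4 to 15% or 4 to 20% Tris-glycine gel, stop before the dye front runs off, and cut near the 70 kDa prestained marker.

- Wet transfer the top onto 0.45 µm PVDF in Tris-glycine with 10% methanol and 0.05% SDS, at 30 V overnight at 4°C. The SDS and lower methanol help the bait leave the gel.
- Transfer the bottom straight away onto 0.2 µm PVDF with 20% methanol and no SDS, at 100 V for 30 to 40 minutes with an ice pack. Dry the membrane to improve retention, then rewet it in methanol before blocking.

With only one tank, do the short transfer first while the top waits in cold buffer. If you can't cut the gel, try 30 V overnight in 15% methanol without SDS, with two stacked 0.2 µm membranes, and probe both.

Patchiness often means poor contact, so roll out bubbles and replace flattened sponges. The soft top of a gradient gel distorts easily, so float it onto the filter paper.

Rehearse with input lysate before committing the eluate, checking the membranes with Ponceau and the spent gel with Coomassie. On the real run, keep any leftover beads, since reboiling them in sample buffer sometimes recovers enough for another lane.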